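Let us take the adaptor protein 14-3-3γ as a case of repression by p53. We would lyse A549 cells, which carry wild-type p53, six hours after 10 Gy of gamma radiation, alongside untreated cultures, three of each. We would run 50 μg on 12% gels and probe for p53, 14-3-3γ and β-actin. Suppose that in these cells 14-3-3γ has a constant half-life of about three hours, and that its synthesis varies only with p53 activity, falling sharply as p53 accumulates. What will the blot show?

The detail to notice is the six-hour harvest, because repressing synthesis lowers a protein only as fast as the existing pool decays. Were 14-3-3γ stable for days, we would see almost no change. With a three-hour half-life, however, we have allowed two half-lives, so an immediate and complete shutoff would leave a quarter of the starting amount. We should allow roughly one to two hours for p53 to accumulate and synthesis to fall, which leaves four to five hours of decay and about 30 to 40% of the protein. Some residual synthesis might bring that nearer to half. The interval is therefore long enough to give a difference that we can readily detect in triplicate cultures.

In the irradiated lanes we will see a much stronger p53 band, a clearly weaker 14-3-3γ band near 28 kDa, and essentially unchanged β-actin. After normalising to actin, we expect 14-3-3γ to stand at roughly one-third to one-half of its untreated level.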